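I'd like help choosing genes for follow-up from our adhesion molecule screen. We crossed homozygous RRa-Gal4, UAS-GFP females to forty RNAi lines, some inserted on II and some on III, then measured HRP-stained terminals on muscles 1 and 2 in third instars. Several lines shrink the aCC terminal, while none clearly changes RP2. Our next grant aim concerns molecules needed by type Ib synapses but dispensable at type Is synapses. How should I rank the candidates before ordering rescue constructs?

Hold the order, because the screen cannot yet show that any gene is dispensable in RP2. Every larva had a single driver-GFP chromosome. At third instar, expect that to label aCC alone, whereas two copies also label RP2 on muscles 2, 9 and 10. A gene needed equally by both cells could give exactly your result.

1. Check your stock first. The evidence is qualitative, comes from one recombinant, and has mixed support from other labs. Stain heterozygotes and homozygotes for GFP and HRP at your screening age and temperature. Look for RP2 posterior to aCC, and score the proportion of hemisegments labeled on each muscle.
2. If the pattern holds, rebuild your hits. For hairpins on II, use double balancers to make flies homozygous for both hairpin and driver, then cross them to the driver stock.
3. For hairpins on III, recombine the insertion onto the driver chromosome in females. Confirm Gal4, GFP and the hairpin, then cross to the driver stock.
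4. Follow balancers with Tubby or fluorescence. Simply backcrossing unmarked offspring won't do, since only a quarter inherit both an unlinked hairpin and two drivers.
5. Give controls two driver-GFP chromosomes as well, and don't treat muscles 9 and 10 as untargeted.
6. Repeat the staining in each final genotype, verify knockdown separately in aCC and RP2, and measure only terminals traceable to each cell. HRP also stains their neighbors.
7. Rank genes by how much larger the proportional defect is in aCC than in RP2, admitting only those depleted in both. Genes that now affect both terminals belong in a shared category.

Your present hits remain useful as aCC candidates. In the grant, though, avoid claiming that the original cross left RP2 untouched. One copy can drive expression there in embryos and first instars, and weak later activity may escape detection by GFP.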